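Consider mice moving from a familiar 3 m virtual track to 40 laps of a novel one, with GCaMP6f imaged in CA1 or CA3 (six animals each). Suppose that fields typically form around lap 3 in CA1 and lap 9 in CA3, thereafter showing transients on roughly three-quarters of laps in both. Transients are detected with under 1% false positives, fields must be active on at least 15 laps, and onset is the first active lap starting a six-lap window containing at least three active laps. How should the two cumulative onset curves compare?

Let's follow a newly formed field through the onset rule. After its first active lap, we need two more among the next five, which happens about 98% of the time at three-quarters reliability. Detected onset therefore usually falls within a lap of true onset in both regions. False transients are too rare to shift it much.

Could the 15-lap requirement discard late CA3 fields? A field forming on lap 9 has 32 laps available and should be active on about 24, comfortably enough. Losses become substantial only for onsets around lap 20 or later, so we trim the late tail, probably more in CA3, without erasing the gap.

We should also ask what the preparation does besides letting us see cells. GCaMP6f buffers calcium, the window surgery can inflame nearby tissue, and reaching deeper CA3 takes more laser power while giving dimmer signals. These could alter plasticity or hide weak events. But to distort this comparison they would have to conceal several consecutive active laps in one region, and we have equal reliability in both once fields form. Any effect on formation itself is already included in the supposed onset times.

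We should therefore see the CA1 curve rise earlier and lie to the left of CA3, crossing halfway around laps 3 to 4 against roughly 9 to 10. CA3 then catches up, and with each curve normalised to its accepted fields, both approach 100% by the low twenties and must reach it by lap 26.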